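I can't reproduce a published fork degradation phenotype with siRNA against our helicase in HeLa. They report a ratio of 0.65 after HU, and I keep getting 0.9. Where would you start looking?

I'd start with knockdown efficiency, since a little residual helicase can be enough to protect forks. Run siBRCA2 alongside: if its ratio drops, suspect your depletion, and if it doesn't, suspect the assay.

1. Blot the cells used for fibres at 48 to 72 hours. Aim for about 90% depletion, using their siRNA and a second transfection if needed.
2. Match their HU treatment, typically 4 mM for five hours, made fresh. Wash out IdU thoroughly, because continued incorporation masks shortening.
3. Check that your labelling order matches theirs, and score at least 150 contiguous two-colour tracts blind.
4. Ask for their HeLa stock, since strains differ considerably.

If BRCA2 works but two efficient siRNAs still give 0.9 in their cells, the published effect may be off-target, which a knockout or siRNA-resistant rescue would test.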